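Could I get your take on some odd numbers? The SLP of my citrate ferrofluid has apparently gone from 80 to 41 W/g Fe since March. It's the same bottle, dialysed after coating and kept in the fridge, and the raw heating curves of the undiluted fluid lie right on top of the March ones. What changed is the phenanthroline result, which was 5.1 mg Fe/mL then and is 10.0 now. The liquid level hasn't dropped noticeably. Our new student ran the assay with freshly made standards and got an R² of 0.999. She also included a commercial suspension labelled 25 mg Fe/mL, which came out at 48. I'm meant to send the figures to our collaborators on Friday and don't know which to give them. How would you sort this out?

The March value of 80 W/g Fe is almost certainly right. Your fluid reads 1.96 times higher than before and the commercial one 1.92 times its label, while the heating is unchanged, so the new assay is reading about double. Scaling by the control gives 5.2 mg Fe/mL and 79 W/g Fe.

Most likely the standards contain half the intended iron, which would still give an excellent R². Look for a stock dilution slip or the wrong formula weight: treating ferrous sulfate heptahydrate as anhydrous inflates results 1.83-fold. The next suspect is a twofold error in the sample aliquot or dilution factor, followed by incomplete colour development in the standards from missing hydroxylamine or buffer.

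Compare her calibration slope with March's. It should be about 0.20 absorbance units per mg Fe/L in the final solution, at 510 nm in a 1 cm cell. Half that means the standards need remaking, whereas a normal slope points to the sample dilutions or spreadsheet.

Then rerun both suspensions with her in triplicate against a certified iron standard, and tell her that including the control was a good call. If that can't happen by Friday, send 80 W/g Fe and 5.1 mg Fe/mL, noting that the iron value dates from March and the heating has just been reproduced.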